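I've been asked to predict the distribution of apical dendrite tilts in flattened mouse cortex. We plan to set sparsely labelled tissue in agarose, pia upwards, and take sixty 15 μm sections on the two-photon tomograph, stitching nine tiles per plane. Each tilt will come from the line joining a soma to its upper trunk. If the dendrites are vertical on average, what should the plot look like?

The two ends of each line will be recorded dozens of cuts apart, and every line passes through much the same planes. Errors in placing those planes are therefore shared by all my measurements. If they run mostly one way, they grow with depth and move the whole distribution, however many cells I trace.

The biology would give a cloud centred on zero. But these instruments can drift along one axis, probably because each blade stroke pushes in the same direction, and separate stitching can add offsets too. At 2 μm per section, I'd see nothing wrong when paging through, yet my cloud would sit nearly 8° off centre. I could easily report that as a preferred direction of growth. I can't predict the actual displacement, since another machine's drift needn't match ours.

I'll therefore ask for fluorescent agarose beads in the embedding mix, about 90 μm in diameter and a few hundred to a plane. Successive slices through each ought to be concentric, whatever the dendrites do. I'll fit centres, retain beads that appear in two or more physical sections, and solve for all sixty offsets together, with the first set to zero. After subtracting them, I'll check for residual lean in beads kept out of the calculation. My prediction of a cloud centred on zero will apply only to tilts measured in that corrected volume.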